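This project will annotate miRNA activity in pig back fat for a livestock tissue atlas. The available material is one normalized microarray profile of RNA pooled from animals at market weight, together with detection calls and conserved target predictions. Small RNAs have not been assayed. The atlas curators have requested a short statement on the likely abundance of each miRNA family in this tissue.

We will test each family for lowered targets against all expressed predicted targets, using one-sided tests, and annotate supported families as possibly abundant. Raised and unshifted families will share the annotation "no detected repression". We will not grade scarcity from target elevation, because within one profile these two groups are expected to have similar miRNA abundance. Elevated sets tend to have long, GC-poor 3′UTRs and may reflect gene properties, so both features will be reported. Small abundance differences remain possible, and any RT-PCR follow-up will compare raised with unshifted families directly.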